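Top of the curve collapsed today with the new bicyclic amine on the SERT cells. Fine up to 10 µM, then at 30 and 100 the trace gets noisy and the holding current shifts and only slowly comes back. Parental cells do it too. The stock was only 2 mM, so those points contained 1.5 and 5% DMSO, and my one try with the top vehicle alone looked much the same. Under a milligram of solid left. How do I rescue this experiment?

DMSO is almost certainly the problem, since vehicle alone reproduced the effect and it doesn't need SERT. Drop today's 30 and 100 µM points, along with anything recorded afterward in those cells.

Before touching the solid, check whether you need those concentrations. If the response has plateaued by 10 µM, fit what you have and run a 0.5% DMSO control to validate that top point. If it's still rising, I'd do the following:

- Make a 50 mM stock, which puts 100 µM at 0.2% DMSO. For a molecular weight of 250, 0.5 mg needs 40 µL and yields 20 mL of top solution. Dissolve it in its original vial using the recorded mass, or get the concentration by quantitative NMR if the mass is uncertain.
- If the compound is a salt, a 10 mM stock in water is a good alternative. A free base will often dissolve with one equivalent of HCl, but try a speck first.
- Match DMSO at 0.2% in every solution, including the wash, and confirm that it leaves the baseline and serotonin response unchanged. Your old stock can supply everything up to 3 µM within that limit.
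- Save material with short lines and local applications of a few seconds, so that 1 to 2 mL per concentration covers several cells. Check the top dilution for cloudiness.

Begin the next session with vehicle alone and then 100 µM compound on parental cells. If both are quiet, collect the SERT curve in ascending order, bracketed by serotonin. If only the compound disturbs them, it has its own membrane or channel effect that the DMSO was masking. In that case, stop at the highest clean concentration and, if there's no plateau, report the response there relative to serotonin without extrapolating a maximum.

Should the solid run short, you can lyophilize the old stock and redissolve it in less solvent, provided the compound is a salt, since small free amines can evaporate.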